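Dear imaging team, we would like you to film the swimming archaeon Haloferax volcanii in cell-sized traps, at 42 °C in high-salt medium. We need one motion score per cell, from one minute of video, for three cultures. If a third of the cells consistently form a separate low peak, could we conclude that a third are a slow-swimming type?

Thanks for the request. You would be reading kinds of individual from averages over a short period. Individuals that swap between two long-lived states can produce the same pair of peaks, just as reproducibly.

Tightly trapped bacteria do swap, so their low peak overstates the number of slow cells. Archaea have different swimming machinery, and we can't assume that they behave alike. If they do, your third would include good swimmers caught in a quiet stretch.

We suggest filming for several minutes and following each cell's fluctuation amplitude, measured as the standard deviation of intensity in sliding 5-second windows divided by an empty trap's. If no cell visits both levels, your scores stand for that period. If cells do, we'll count as slow only those that stay low nearly throughout, and report the share of time spent slow as a separate number.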